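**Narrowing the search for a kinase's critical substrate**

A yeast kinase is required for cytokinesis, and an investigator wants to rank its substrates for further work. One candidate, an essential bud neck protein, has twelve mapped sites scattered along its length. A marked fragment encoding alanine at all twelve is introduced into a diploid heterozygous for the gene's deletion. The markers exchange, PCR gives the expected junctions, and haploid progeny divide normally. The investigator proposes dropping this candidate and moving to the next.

That decision requires the haploids' actual genotype. Although the deleted chromosome has no coding sequence, its homolog does, and this template can remove incoming mutations through recombination or repair. Marker and junction tests cannot detect such losses. If the complete allele is lethal, the survivors will be precisely those that lost critical mutations or were otherwise rescued, and the right substrate could be discarded.

First, sequence the whole gene from genomic DNA of haploids representing several independent transformants. The mechanism and frequency of loss are not established, so inspect every substitution and regard restored sites as untested. Second, confirm four viable spores per tetrad and 2:2 marker segregation. Where marked spores die, sequence the integrated allele in the parent diploid.

When reversion persists, introduce the full allele under its native promoter on a centromeric plasmid. Sporulate, recover haploids with both deletion and plasmid, verify the sequence, and compare with wild type on the same vector. Reversion alone does not show that a site matters.

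Normal growth of a verified strain makes those twelve sites dispensable under the tested conditions. Unmapped sites may still matter.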